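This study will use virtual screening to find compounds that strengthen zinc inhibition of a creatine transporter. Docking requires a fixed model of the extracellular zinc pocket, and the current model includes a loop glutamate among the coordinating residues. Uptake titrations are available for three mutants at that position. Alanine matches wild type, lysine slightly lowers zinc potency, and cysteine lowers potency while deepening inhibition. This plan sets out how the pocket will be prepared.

We will first withdraw the glutamate from the accepted ligands, because alanine shows that inhibition does not need its side chain. It could still be a dispensable ligand, but the other mutants cannot establish that. Lysine can exert long-range effects and cysteine can introduce a contact, so trusting them risks docking into a pocket that does not exist.

We will then list exposed alternatives across conformations, mutate them to alanine, and measure their distances to the metal in any zinc-bound structures. Constructs with adequate surface expression and uptake will receive submicromolar to millimolar zinc, alongside wild type and a background control lacking an essential ligand. We will compare one- and two-component fits and report both the high-affinity IC50 and the fraction inhibited through that site.

Initial simulations will have no imposed zinc bonds, and stability will not count as proof. Because published experience is mixed, we will check whether structure and mutagenesis agree for this transporter. Until they do, docking will use several alternative pockets and all rankings will be provisional.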